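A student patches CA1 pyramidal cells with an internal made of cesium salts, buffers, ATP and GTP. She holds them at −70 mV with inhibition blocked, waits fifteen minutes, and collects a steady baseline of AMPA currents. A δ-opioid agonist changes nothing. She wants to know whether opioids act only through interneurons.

Whole-cell dialysis removes polyamines that restrain calcium-permeable AMPA receptors, even at −70 mV.

**Why is her result inconclusive?** Washout may already have enlarged the currents. Tianeptine and δ agonists apparently relieve the same block, independently of disinhibition.

**What should she change?** She should include 100 µM pipette spermine. Because labs disagree, she should also interleave spermine-free cells, watching for growth from break-in.

**Would µ agonists enhance the currents too?** That is disputed, as some only disinhibit despite intact polyamines. She should add field recordings with and without GABA-A blockade.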